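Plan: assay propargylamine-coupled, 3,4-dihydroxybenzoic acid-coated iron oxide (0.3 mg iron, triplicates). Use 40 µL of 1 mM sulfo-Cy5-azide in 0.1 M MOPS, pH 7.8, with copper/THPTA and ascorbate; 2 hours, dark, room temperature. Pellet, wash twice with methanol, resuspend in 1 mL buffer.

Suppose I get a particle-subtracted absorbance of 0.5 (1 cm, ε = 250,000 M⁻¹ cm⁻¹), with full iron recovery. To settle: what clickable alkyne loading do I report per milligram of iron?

Let's put the amounts side by side. An absorbance of 0.5 divided by 250,000 gives 2 µM, so our 1 mL contains 2 nmol of dye. We supplied 40 nmol, meaning that only 5% ended up on the particles. The azide hasn't run out, and near-millimolar azide with copper/THPTA for two hours should be ample for exposed alkynes.

Could we have filled the surface instead? Our 0.3 mg of iron is about 0.4 mg of oxide. If we assume 10 nm particles, that gives roughly 0.05 m², enough for a few tens of nanomoles of dye at about 2 nm² each. We are well below that, although much larger particles or tight aggregates would bring us closer to a steric limit.

Next we ask whether dye could remain without clicking. To inflate the result by even a tenth, about 0.2 nmol must survive washing. If each wash is around 1 mL and leaves 20 µL behind, liquid carryover is only of the order of 0.01 nmol. Adsorption has enough room to matter, but it also needs affinity. Sulfo-Cy5 is very soluble and negatively charged, and leftover coating carboxylates should repel it at pH 7.8. Its sulfonates compete poorly with catechol for iron, while methanol disrupts hydrophobic sticking. We therefore expect a small background rather than most of the signal. A parallel tube without copper would put a number on it.

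With full iron recovery, we divide 2 nmol by 0.3 mg and report about 6.7 nmol of clickable alkyne per milligram of iron. We should describe this as alkyne accessible to sulfo-Cy5-azide under these conditions, since buried groups aren't counted.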